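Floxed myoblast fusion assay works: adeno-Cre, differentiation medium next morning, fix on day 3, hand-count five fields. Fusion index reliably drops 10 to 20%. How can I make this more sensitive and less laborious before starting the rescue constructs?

I'd give the protein more time to disappear and automate the counting. Differentiating the morning after Cre probably lets fusion begin with residual protein.

1. Keep infected cells subconfluent in growth medium for 48 to 72 hours, confirm protein loss, then replate at equal density. Use a control adenovirus at the same dose.
2. Move to coated 96-well imaging plates, with four to six wells per condition, avoiding the edges.
3. Run one time course at 24, 36, 48 and 72 hours. Knockouts may catch up by day 3, so choose a time before controls plateau.
4. Stain for myosin heavy chain and DAPI, image 9 to 16 preset fields per well at 10x, and count with CellProfiler or Fiji. StarDist helps with clustered nuclei. Validate against a few hand-counted images.
5. Report the fraction of nuclei in myosin-positive cells with one, two to four, and five or more nuclei. The largest class often reveals defects that the overall index hides, while the total myosin-positive fraction checks differentiation.

If you lack an automated microscope, stitched images with batch analysis still save most of the labor. For rescue, include empty vector and wild type on every plate, add a nuclear fluorescent marker to check transduction, and use at least three independent infections as your replicates.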